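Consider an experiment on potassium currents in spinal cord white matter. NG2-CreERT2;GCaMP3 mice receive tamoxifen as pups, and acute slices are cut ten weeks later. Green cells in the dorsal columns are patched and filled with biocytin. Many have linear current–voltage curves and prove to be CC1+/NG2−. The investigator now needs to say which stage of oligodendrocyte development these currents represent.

Classify these cells as differentiating (putatively premyelinating) oligodendrocytes unless they are shown to bear myelin. A linear curve and CC1 expression both appear before myelination, so neither establishes maturity. Moreover, native GCaMP3 fluorescence fades as oligodendrocytes mature. An experimenter choosing green cells therefore tends to pass over the myelinating ones, and may miss nearly all of them even months after induction.

To settle the stage, stain the filled cells for myelin basic protein (MBP), using 1% Triton and four nights in primary antibody. Examine confocal planes about 0.3 µm apart, since projections superimpose unrelated myelin on the branches. Processes continuous with MBP+ sheaths identify a myelinating cell. Ramified, MBP-negative branches indicate a premyelinating cell, provided that nearby myelin stains at the same depth. Always report that cells were selected by live fluorescence.

Evidence for the fading is qualitative and comes from cortex. Check it in spinal cord by staining fixed sections with anti-GFP. Myelinating cells that emerge only after amplification would support a selection bias.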